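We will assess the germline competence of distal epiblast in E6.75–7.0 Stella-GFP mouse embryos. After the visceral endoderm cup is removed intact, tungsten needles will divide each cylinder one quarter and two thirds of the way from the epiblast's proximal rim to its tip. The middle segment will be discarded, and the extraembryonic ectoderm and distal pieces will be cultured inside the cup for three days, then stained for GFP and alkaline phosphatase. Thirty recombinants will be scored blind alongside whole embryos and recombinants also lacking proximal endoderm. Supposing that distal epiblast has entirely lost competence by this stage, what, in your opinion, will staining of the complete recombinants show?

Let's draw the cylinder with extraembryonic ectoderm on top, the epiblast's proximal rim at zero and its tip at one. We cut at one quarter and two thirds, then discard what lies between. The top piece, which we are calling extraembryonic ectoderm, therefore still carries the whole proximal quarter of the epiblast.

Now we mark where germ cells come from. At E6.75–7.0, their Blimp1-positive precursors already lie in the most proximal posterior epiblast and emerging mesoderm, next to the extraembryonic ectoderm. That is above our first cut. Do we lose them anywhere? Removing the endoderm leaves them on the cylinder, and discarding the middle segment misses them. They go back into the cup with their BMP4 source still attached. A few stray cells might fail to survive, but here we are transferring most of the founding population.

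Over three days they can switch on Stella, divide and move away from their origin, including into tissue derived from the distal piece. Every piece has the same reporter, and both GFP and alkaline phosphatase tell us what a cell has become without telling us where it started. The recombinants lacking proximal endoderm carry the same precursors, so any drop there could reflect poorer support for those cells. Whole embryos only show that the culture and staining work.

Even with entirely incompetent distal epiblast, we should therefore expect GFP-positive, alkaline phosphatase-positive germ cells in many, probably most, healthy complete recombinants, perhaps fewer per specimen than in whole embryos. They will come from the retained proximal epiblast. To test distal competence, we should move the first cut just above the embryonic–extraembryonic boundary, combine Stella-GFP distal pieces with non-transgenic ectoderm and cups, and count only GFP-positive germ cells. Culturing the top piece in its cup without distal tissue would reveal any remaining carryover.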